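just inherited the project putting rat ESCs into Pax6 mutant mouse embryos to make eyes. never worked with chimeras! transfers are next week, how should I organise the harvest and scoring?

Plan one main harvest at E13.5, and score eyes, rat contribution and host genotype separately for every fetus. Eyes are obvious by then. Although Pax6 nulls survive until birth, mouse embryos rich in rat cells tend to die by about E14.5, so waiting could lose your best candidates for rescue. The other trap is that a rescued null can look like a littermate that would have made eyes anyway.

1. This week, confirm the allele, cross, donor label and strain pigmentation. A heterozygous intercross gives only a quarter nulls. Test your genotyping assay on pure rat DNA, because amplifying rat Pax6 can make a null look heterozygous.
2. Date embryos by the recipient, counting her plug as E0.5. Transfer at 2.5 dpc puts E13.5 eleven days later. Include some uninjected embryos as references, and practise dissecting a spare litter.
3. At harvest, record embryos transferred, implantation sites, resorptions and live fetuses per female. Give each fetus a numbered well of cold PBS.
4. Photograph both sides of the head and the whole body in brightfield and fluorescence at fixed settings. Score each eye as absent, rudimentary, small or normal, noting diameter, pigment, lens and donor signal. Record snout shape too. Unrescued nulls lack eyes and nasal structures, while heterozygotes have smaller eyes.
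5. Before fixing, take tail for genotyping and a limb for donor percentage by flow or species-specific qPCR. Clean your tools between fetuses and freeze spare tissue.
6. Fix heads in 4% PFA overnight at 4°C, sink in 30% sucrose and cut 12 µm coronal cryosections. Stain for the donor label, and score retina, pigment epithelium, lens and cornea separately, blind to genotype.

Call it a rescue only when a confirmed null has rat-derived eye tissue. Expect few: 40 fetuses, 30% of them chimeric, give about three null chimeras, and those may not all have eyes. How much rat contribution an eye needs is uncertain, so plot eye score against donor percentage for each genotype, and treat missing eyes in weak chimeras as inconclusive. If no nulls have eyes, harvest the next round at E11.5 to E12.5 to see whether eyes start forming and then fail. If you get rescues and need later differentiation, try culturing some unfixed E13.5 eyes.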